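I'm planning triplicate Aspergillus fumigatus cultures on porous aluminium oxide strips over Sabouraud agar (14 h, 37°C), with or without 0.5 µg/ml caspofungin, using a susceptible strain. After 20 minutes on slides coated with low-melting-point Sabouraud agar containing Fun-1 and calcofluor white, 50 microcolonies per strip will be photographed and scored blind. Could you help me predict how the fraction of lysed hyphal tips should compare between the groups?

I start from what caspofungin does at a growing tip. It inhibits synthesis of β-1,3-glucan where new wall must resist turgor, so some tips swell and burst. At 0.5 µg/ml, a susceptible strain should still form compact, highly branched microcolonies, leaving plenty of tips to score. The porous strip should let the drug reach them readily.

If this comparison came out wrong despite healthy-looking controls, I would first suspect the staining step. Transfer could burst drug-weakened tips while sparing untreated ones, so the controls would never reveal it. That would most plausibly require an osmotic shock, drying or physical disturbance. Here, though, the colonies stay on their support and move onto essentially the same medium, so I expect little damage once the agar has cooled and set. Calcofluor can itself disturb wall assembly, but 20 minutes of exposure is unlikely to rival the damage accumulated during growth on caspofungin. It might add a few bursts without creating the whole difference.

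I would next ask whether lysed tips could be misidentified. Calcofluor stains walls whether or not the cell is alive, and Fun-1 reports metabolic activity, so a dim tip is not necessarily ruptured. Together, however, they show the wall outline and cell contents well enough to score a broken or collapsed apex with lost or extruded cytoplasm. Some bursts will be hidden in dense colony centres, but nearly all would have to be missed to erase the contrast.

I therefore expect a clearly higher fraction of lysed tips with caspofungin, against a value near zero without it. Treated microcolonies should typically contain burst tips alongside intact, metabolically active hyphae, so lysis will be partial. I would divide lysed tips by all assessable tips on each strip, since the drug also changes the number of branches per colony.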